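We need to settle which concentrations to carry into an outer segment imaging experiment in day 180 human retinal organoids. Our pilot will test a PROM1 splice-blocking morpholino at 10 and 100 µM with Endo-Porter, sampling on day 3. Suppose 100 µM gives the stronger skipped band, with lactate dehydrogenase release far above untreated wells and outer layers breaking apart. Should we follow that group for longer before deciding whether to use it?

No, you could decide on day 3. Waiting is valuable when an active, tolerated oligo gives little early skipping, because skipping in these organoids builds over four weeks. Your 100 µM group would already be plainly injured, and more skipping later would not make it interpretable. You could not tell whether short outer segments came from exon loss or from general damage. The stronger band does not offset that. Reject 100 µM for imaging straight away, and go forward with 10 µM, dosed weekly and assessed at week 4.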